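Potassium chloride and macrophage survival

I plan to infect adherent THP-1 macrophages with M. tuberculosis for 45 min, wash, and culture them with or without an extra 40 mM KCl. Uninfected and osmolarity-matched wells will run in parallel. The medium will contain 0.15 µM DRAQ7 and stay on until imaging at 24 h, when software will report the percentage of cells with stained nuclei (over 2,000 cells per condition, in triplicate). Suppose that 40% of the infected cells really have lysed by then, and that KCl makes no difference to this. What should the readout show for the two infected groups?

Let's follow one cell. While its membrane is intact, DRAQ7 stays out. Once it lyses, the dye enters and binds nuclear DNA. Because the dye remains present throughout, we accumulate stained nuclei from early and late deaths alike.

Could we lose dead cells before counting them? To turn 40% into 30%, we would have to lose over a third of them through detachment or DNA degradation. Some will go, but lysed macrophages generally leave nuclear remnants on the surface, and we have no final wash to remove them. A modest undercount is more likely, and it should be similar in both groups.

Could KCl weaken the staining? Extra salt can reduce binding of a cationic dye, and 0.15 µM is a low concentration. However, we are raising ionic strength by only about a quarter, and DRAQ7 binds DNA tightly with hours to accumulate. Dead nuclei would have to fall below the detection threshold to change our count, and slight dimming is unlikely to do that.

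We should therefore see about 40% stained nuclei in both infected groups, perhaps slightly fewer, with no meaningful KCl difference. That takes the 40% to describe the population we image; if it refers only to cells containing bacteria, uninfected bystanders will lower both figures proportionally. The uninfected wells should show low background death, and the osmolarity-matched infected wells should resemble the other infected groups.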